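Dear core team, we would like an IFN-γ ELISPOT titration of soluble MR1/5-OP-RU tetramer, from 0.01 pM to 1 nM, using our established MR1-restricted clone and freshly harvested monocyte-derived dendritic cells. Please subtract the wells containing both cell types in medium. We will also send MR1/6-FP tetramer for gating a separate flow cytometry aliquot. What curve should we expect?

Poor recovery after thawing is the commonest concern, but your dendritic cells will be fresh. High doses and a nominally inactive analogue also make us ask what is being subtracted, since an active reference hides part of a real effect. In worms, for example, supposedly inert L-glucose can mimic ordinary glucose and mask its action. Similarly, MR1/6-FP can stimulate at high doses with dendritic cells, despite being negative plate-bound.

For that to distort your curve, it would have to be in the baseline wells. Yours contain only cells and medium, and the 6-FP never enters the ELISPOT.

Expect a saturating curve, probably half-maximal around 0.2–1 pM, though your clone may differ. We will run the titration and subtract the background as requested.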